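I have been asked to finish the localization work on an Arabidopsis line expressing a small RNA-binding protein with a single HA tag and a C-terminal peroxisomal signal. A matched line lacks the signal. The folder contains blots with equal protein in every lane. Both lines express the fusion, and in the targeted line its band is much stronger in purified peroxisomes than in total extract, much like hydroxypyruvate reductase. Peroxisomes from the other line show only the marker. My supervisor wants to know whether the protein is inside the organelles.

The amount of a protein in purified peroxisomes depends on how much enters, how long it survives and whether it stays. That is why an HA-tagged fusion can be abundant in total extract and deliver RNA well, yet be almost invisible in the organelles, even with an antibody against the protein itself. If I were facing a faint band, I would judge import by targeting-dependent RNA accumulation and load extra protein for the fusion blot.

My fusion, though, is already enriched at equal loading, alongside the marker. Whatever depletes some tagged proteins is not hiding this one. I can use the protein itself as evidence, and the remaining question is the ordinary one of whether it is enclosed or stuck to the surface.

1. I will grow both lines together and purify peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample.
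2. I will keep loading equal protein from total extracts and organelle fractions, with exposures short enough to avoid saturation.
3. I will probe for HA and hydroxypyruvate reductase, and check cytosolic, chloroplast and mitochondrial markers for contamination.
4. I will divide the peroxisomal signal by the total extract signal for both the fusion and the marker, confirming that marker recovery is comparable between lines.
5. I will split intact peroxisomes into untreated, protease-treated, and protease plus detergent portions. An enclosed fusion should survive protease alone and be digested once the membrane is dissolved. The matrix marker will help me judge whether the organelles stayed intact.
6. I will repeat this with independent batches of plants.

If enrichment requires the signal and protection requires an intact membrane, I will report that the protein is imported. I have no reason to overload lanes or develop a cargo assay to answer this question.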